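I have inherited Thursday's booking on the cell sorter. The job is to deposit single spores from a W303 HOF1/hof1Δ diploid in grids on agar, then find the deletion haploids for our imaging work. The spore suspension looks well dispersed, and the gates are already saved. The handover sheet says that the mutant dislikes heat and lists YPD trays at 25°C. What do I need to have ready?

I need different trays. However gently the sorter delivers them, W303 hof1Δ spores die on YPD at 25°C, while most will form colonies on synthetic glucose agar. A temperature is only permissive on a suitable medium, and richer does not always mean kinder. I'll sort straight onto nonselective synthetic complete agar, including adenine, histidine, leucine, tryptophan and uracil, and hold it at 25°C. I'll also prepare matching plates and broth for patching and stock cultures, so that habit doesn't put my mutants back into YPD.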